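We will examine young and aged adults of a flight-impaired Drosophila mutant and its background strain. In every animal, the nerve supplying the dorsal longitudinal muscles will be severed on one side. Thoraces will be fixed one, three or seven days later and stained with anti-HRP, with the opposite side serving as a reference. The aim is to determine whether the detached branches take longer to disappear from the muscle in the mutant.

The conventional analysis is to trace HRP-positive branches and read a fall in length as loss of nerve, and we will use it. That reading is unsafe when the question is whether intact, aging arbors are maintaining their synapses. Such arbors can persist or expand as their boutons lose Synapsin and dPak, which makes marker-positive fractions the better endpoint. Here the branches are cut off from their cell bodies, and the outcome is the physical disappearance of their membrane. HRP shows that membrane, so synaptic markers are unnecessary.

An analyst blind to genotype will confirm each transection and trace the same fiber region to the same depth on both sides. The percentage remaining will be 100 × length on the cut side / length on the uncut side. Continuous branches and fragments will both count toward the total.

Each fly will contribute one value to a model containing genotype, age, time since injury and their interactions. A slower fall in remaining length in the mutant will be interpreted as delayed removal of the severed branches.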